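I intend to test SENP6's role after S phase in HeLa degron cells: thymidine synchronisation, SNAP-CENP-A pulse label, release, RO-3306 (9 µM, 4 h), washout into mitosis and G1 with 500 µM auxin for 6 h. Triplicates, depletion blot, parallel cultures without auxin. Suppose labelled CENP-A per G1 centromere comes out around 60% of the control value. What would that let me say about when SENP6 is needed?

The SNAP pulse marks only the CENP-A present at labelling, so the later signal measures retention of old protein, independently of newly made CENP-A loaded in G1. That labelled pool is shared between sister centromeres during replication, roughly halving the signal on each. RO-3306 then holds cells in late G2 by inhibiting CDK1, and those that divide promptly after washout have completed S phase before meeting auxin.

Replication dilution therefore cannot explain the 60%. Both cultures undergo it with SENP6 intact, and it cancels when I compare their G1 centromeres. Six hours is also too short for the daughters to reach the next S phase in appreciable numbers.

With depletion confirmed by the blot, I could say that SENP6 is needed after S phase to retain existing centromeric CENP-A, with about 40% lost relative to controls without another round of replication. The requirement falls within the window spanning mitosis and early G1. This design does not separate those two stages or exclude an additional role during S phase.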